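How can an ingredient added to help a reaction make its signal disappear? Microscopists count DNA breaks by having an enzyme extend each broken end with fluorescent nucleotides. Standard recipes include natural nucleotides as spacers. The enzyme probably adds those much faster, so some ends get a tail with no dye and are never counted.

Now take yeast mismatch repair in a test tube. A polymerase, held on DNA by a clamp, produces a background signal. Supply a mismatch-sensing protein in slight excess over the clamp, and the signal all but disappears, possibly because the sensor ties the clamp up. The common thread appears to be two claimants for something in short supply.

Keep that in mind for today's synthesis.

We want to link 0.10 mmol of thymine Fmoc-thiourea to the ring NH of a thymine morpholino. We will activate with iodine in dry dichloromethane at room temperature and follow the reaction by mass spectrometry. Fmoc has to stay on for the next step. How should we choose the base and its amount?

Ask what is in short supply. Iodine and base turn the thiourea into carbodiimide, our equivalent of the broken ends or the clamps. The morpholino is one claimant, and a base bearing an NH would be another. You might borrow 2,2,6,6-tetramethylpiperidine, TMP, from the primary amine procedure, trusting its bulk. You could not deduce this from the analogy, but that bulk is insufficient. TMP adducts become your main side products, and you would blame the morpholino for the poor yield.

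The biologists adjust ratios. We can remove the contest altogether, because our base only has to accept protons. Choose N-ethylmorpholine, which is tertiary and cannot end up in a stable guanidine. Start with 0.11 mmol of amine and 0.12 mmol of iodine, add 1–2 mmol of this base, and put the thiourea in last. Don't skimp: the large excess raises your yield, and Fmoc survives it.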